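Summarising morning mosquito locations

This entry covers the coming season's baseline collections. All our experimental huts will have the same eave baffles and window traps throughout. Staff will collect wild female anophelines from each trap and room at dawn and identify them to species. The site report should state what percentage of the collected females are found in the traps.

Trap share can mislead when used to rank baffled against open huts, since it can rise with emptier rooms and no detectable extra catch. Labs differ in whether they see this, so such comparisons need a check of local counts. Our baseline uses one configuration and asks only where collected females are found, which the share answers directly.

1. Search traps and rooms at a fixed time with consistent effort, because uneven searching distorts the split.
2. Record the trap count, T, and room count, R, by species for each hut-night, as species can differ in their tendency to leave.
3. Sum each count over the season and calculate 100 × T/(T+R) from the sums. This gives every collected female equal weight.
4. Attach a 95% confidence interval that allows for clustering by hut and date, since mosquitoes collected together share conditions.
5. State the number collected and the hut configuration, so that readers know what the figure describes.

Enter each species' share in the site report as the percentage of collected females found in the traps.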